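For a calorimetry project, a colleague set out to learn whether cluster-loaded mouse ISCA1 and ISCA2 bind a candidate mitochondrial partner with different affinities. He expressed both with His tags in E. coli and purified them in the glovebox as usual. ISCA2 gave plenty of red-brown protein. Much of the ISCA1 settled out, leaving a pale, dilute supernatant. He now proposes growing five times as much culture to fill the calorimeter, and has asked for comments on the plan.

Scaling up may just produce more precipitate, and titrating a poorly loaded remnant would confuse differences in affinity with differences in sample quality. The choice to revisit is the glovebox. It suits ISCA2, but tagged ISCA1 can come out of solution there and yet remain soluble in air, with close to a full complement of transferable [2Fe–2S]. The evidence for this precipitation is qualitative, another buffer might prevent it, and other groups' experience is mixed. He should therefore check his own construct.

He should begin with one fresh ISCA1 pellet, processing half on the bench and half in the box. Both halves need cold handling, the same buffers, and the same nickel and gel filtration steps.

The deciding measurement is the UV-visible spectrum of each clarified product. Oxygen can leave a protein rich in iron and sulfide while changing the kind of cluster or the cysteines holding it, and either change could affect partner binding. Spectra of different shapes should keep him in the box, working on solubility there. Resonance Raman or Mössbauer spectroscopy can settle a doubtful comparison.

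With matching spectra, he should determine iron and sulfide per monomer, multiply the smaller ratio by the moles of soluble monomer, and halve the product. That gives moles of cluster at one [2Fe–2S] per dimer, and the route that gives more is the one to enlarge.

If the box yields nothing measurable, the bench sample needs independent support. Comparing induced with uninduced ⁵⁷Fe-grown cells by Mössbauer spectroscopy will show which cluster existed before extraction, though only for the bacterial host.

He should then confirm that the cluster survives freezing and thawing, and record each carrier's loading before fitting any binding curve. The assay atmosphere is a separate decision. Any experiment in which the cluster may pass to the partner should be anaerobic, even with bench-purified protein.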